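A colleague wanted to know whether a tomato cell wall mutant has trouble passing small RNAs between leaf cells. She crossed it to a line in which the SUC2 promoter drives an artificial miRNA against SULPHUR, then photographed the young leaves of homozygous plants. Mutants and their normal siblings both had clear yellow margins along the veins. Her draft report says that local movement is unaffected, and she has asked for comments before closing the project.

Calling this mutant normal could bury a real movement defect. SUC2 makes the artificial miRNA (amiRNA) in companion cells. From there it enters sieve elements, mostly through primary plasmodesmata, and unloads in young leaves. That supply can keep vein margins yellow even when secondary plasmodesmata, which form across existing walls, are scarce.

I recommend repeating the cross with an epidermal driver such as ATML1. The epidermis has little chlorophyll, so visible bleaching requires passage into the mesophyll through secondary plasmodesmata. This design comes from limited Arabidopsis evidence, so first confirm that the promoter is epidermis-specific in tomato.

Choose a pale, fertile, single-locus line. Compare chlorotic area divided by total leaf area between mutants and siblings, looking for partial regreening of the blade. Ideally, SULPHUR mRNA will stay silenced in isolated epidermis while rising in whole leaves.

If the mutant contains less amiRNA, do not dismiss it. Divide mesophyll amiRNA by epidermal amiRNA, and compare that with the reporter parent. A lower ratio points to impaired movement.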